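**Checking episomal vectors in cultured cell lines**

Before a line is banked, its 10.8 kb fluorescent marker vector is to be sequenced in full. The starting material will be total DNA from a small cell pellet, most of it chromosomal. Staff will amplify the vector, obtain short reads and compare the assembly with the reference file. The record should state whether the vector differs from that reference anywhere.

1. **Design a converging primer pair.** Use unique, non-overlapping sites with 5′ ends about 130 bp apart. On 8–11 kb circles, PrimeSTAR GXL makes both the short product and the complete vector plus that overlap. Diverging primers, the usual choice, lose any sequence between them and overwrite their own sites.

2. **Pilot it beside a diverging pair on a dilution series.** This shows which works on your material. If neither gives a long band, check the template and try longer extension. If only the diverging pair does, use that pair and read its gap and sites with a separate short PCR. Otherwise, continue with the converging pair.

3. **Prepare 10 µL reactions.** Combine 1× GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM of each primer and 2–4 ng DNA. Sub-picogram vector is adequate despite the chromosomal background. Keep to this enzyme, because performance with others isn't established.

4. **Run the program.** Denature at 98°C for 30 seconds. Follow with 30 cycles of 10 seconds at 98°C, 15 seconds at 60°C and 2 minutes at 68°C.

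5. **Separate the products on 0.7% agarose.** Two bands are normal. Purify the one near 11 kb, because only that one contains the whole vector. Do not record it as proof of an episome, since integrated tandem repeats produce it as well.

6. **Sequence and assemble de novo.** Merge the contigs into one circle. The product's ends overlap, so it leaves no gap, and the consensus is accurate.

7. **Check the primer sites separately.** Each is present once as oligo sequence and once internally, but the internal copy has not been shown to retain mismatching variants. Try removing terminal primer sequence from the reads, and confirm these calls independently.

8. **Complete the record.** Enter the vector as matching only when both the assembly and the primer-site check agree with the reference.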